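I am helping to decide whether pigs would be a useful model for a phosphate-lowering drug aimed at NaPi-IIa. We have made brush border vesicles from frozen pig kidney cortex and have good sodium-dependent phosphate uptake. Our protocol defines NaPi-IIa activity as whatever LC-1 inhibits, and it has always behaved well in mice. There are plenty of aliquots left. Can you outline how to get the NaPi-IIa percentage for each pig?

The detail that stands out is that your protocol earned its reputation in mice. LC-1 inhibits the entire SLC34 family, meaning NaPi-IIa, NaPi-IIb and NaPi-IIc, but mouse kidney has so little IIb/c activity that this goes unnoticed. In human vesicles, the same definition adds roughly 20–40 percentage points to NaPi-IIa. You cannot assume pigs resemble mice, and you could end up choosing a model on the strength of transport your drug does not target.

Define NaPi-IIa with a selective inhibitor such as BAY-767, and keep LC-1 alongside it to divide up the rest.

1. Test both compounds at their working concentrations against each of the three pig transporters expressed separately. Existing selectivity evidence comes from expression systems and may not carry across species.
2. Titrate each in your vesicles between 1 nM and 100 µM, the most that will dissolve, and look for saturation. Too little BAY-767 shifts apparent activity from IIa to IIb/c, while cross-inhibition shifts it the other way. Too little LC-1 enlarges the remainder.
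3. Run a short time course at 25°C and pH 7.4 to see whether ten seconds is within the linear phase for pig material.
4. Assay vehicle, BAY-767 and LC-1 side by side, with three NaCl and three KCl replicates apiece and 1% DMSO in every tube.
5. Subtract each treatment's KCl mean from its NaCl mean. Name the results V, S and P, respectively.
6. For each pig, calculate NaPi-IIa as 100 × (V − S)/V, NaPi-IIb/c as 100 × (S − P)/V, and non-SLC34 uptake as 100 × P/V. Group animals by age and sex.
7. Confirm that V ≥ S ≥ P within error, and that sodium-independent phosphate uptake and sodium-dependent leucine uptake are unaffected.

Base your choice on the BAY-767-sensitive share, remembering that it describes isolated membranes and does not measure reabsorption in a living pig.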